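When does a specific label stop being specific? Primers trusted to detect only the diatom genus Pseudo-nitzschia also recognise a cold-water diatom outside it. In Arctic samples, that organism adds a convincing peak, raising the apparent number of species until the peaks are identified against sequenced references.

The macrophage marker F4/80 behaves comparably in mouse brown fat during cold exposure. It also labels an expanding population of dendritic cells, and these probably generate most of the proliferation attributed to macrophages. Each label has been carried into company that its original validation did not cover.

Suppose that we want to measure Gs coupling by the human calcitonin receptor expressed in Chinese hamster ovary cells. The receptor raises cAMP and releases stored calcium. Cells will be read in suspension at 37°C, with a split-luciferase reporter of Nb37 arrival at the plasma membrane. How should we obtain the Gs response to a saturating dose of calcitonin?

The measurement depends on a label being exclusive among unfamiliar neighbours. If one of those also triggers it, the target appears more abundant and acquires the neighbour's habits. Nb37 is the label here, and calcium release suggests that Gq/11 is active nearby. Gs coupling could thus be overestimated, or credited with an early spike belonging to another pathway. The analogy cannot tell us how much, if at all, in hamster cells.

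Nb37 is known to report Gq/11-dependent signals from dual-coupled receptors such as VIPR1 in HEK293 cells, so test for them here. Because luminescence offers no separate peaks or cells to identify, suppress the suspected source. Treat half the suspension with 1 µM YM-254890 and half with 0.1% DMSO for 30 minutes, and keep both present while recording. A p63RhoGEF recruitment sensor should confirm that Gq/11 is blocked. Normalise to baseline, subtract each half's vehicle response, and take what persists with inhibitor as the Gs estimate.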